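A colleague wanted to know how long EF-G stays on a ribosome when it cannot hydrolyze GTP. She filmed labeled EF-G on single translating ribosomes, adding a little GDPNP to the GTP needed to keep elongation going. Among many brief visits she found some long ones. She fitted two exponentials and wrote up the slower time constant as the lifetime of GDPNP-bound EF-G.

That lifetime may belong only to her mixture. Kinetics suggest, without direct observation, that EF-G escapes by swapping GDPNP for GTP while still on the ribosome. Recapturing analog extends the stall, so analog-rich mixtures can make long visits several times longer as well as more common. She should measure at least three GDPNP:GTP ratios at constant total nucleotide, plus GTP alone, fitting the slow fraction and bleaching-corrected slow lifetime separately each time. If only the fraction rises, her reading stands. If both rise, exchange is supported, and each lifetime needs its ratio stated.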